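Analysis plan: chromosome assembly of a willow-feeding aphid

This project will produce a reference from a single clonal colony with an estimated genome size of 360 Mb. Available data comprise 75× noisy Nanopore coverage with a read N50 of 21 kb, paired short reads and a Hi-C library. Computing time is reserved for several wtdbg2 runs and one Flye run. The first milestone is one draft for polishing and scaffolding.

We will run wtdbg2 with ordinary (`-p 0 -k 17`) and homopolymer-compressed (`-p 19 -k 0`) seeds. Because ranking by score would conceal complementary genes and breakpoints, neither run will be discarded until their complete BUSCO identifiers and contig alignments have been compared. Should the lower-ranked run offer additional genes or joins, it will serve as the quickmerge reference, with the other as query. As this practice has had little testing, adoption will require higher completeness and contiguity than both inputs at the same polishing stage, stable duplication and credible size. Flye will remain a competing candidate.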